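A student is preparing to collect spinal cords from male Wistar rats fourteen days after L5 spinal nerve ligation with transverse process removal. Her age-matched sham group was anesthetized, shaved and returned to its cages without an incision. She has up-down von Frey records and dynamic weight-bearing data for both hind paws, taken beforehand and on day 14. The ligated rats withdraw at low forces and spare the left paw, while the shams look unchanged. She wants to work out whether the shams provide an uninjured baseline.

Begin with what could alter a control rat's responses. Exposing a spinal nerve and removing bone injures deep tissue. Two weeks later, that injury can still exaggerate reactions to painful forces even though threshold and stance are normal. Detecting this requires grading responses well above threshold and comparing the change in curve area with that of naive rats. Reports are mixed, so anyone using such shams should check their own animals.

These shams, however, had no incision. They have no surgical injury to recover from, and the usual analysis applies.

1. Each filament application yields a withdrawal or no withdrawal, with withdrawal becoming likelier as force rises. Stepping down after a response and up after none therefore concentrates the observations around the force that works half the time.

2. Filaments are spaced roughly logarithmically, so estimate that force as 50% threshold in grams = 10^(X + kd). Here X is log10 of the final filament's force in grams, d is the mean log spacing, and k is the tabulated value for the response pattern.

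3. Rats start with different sensitivities, so subtract each paw's initial log threshold from its day-14 value. A fall indicates allodynia.

4. Paw load depends on body size, so express weight bearing as left hind load divided by total hind load. An even stance gives 0.5. Calculate each rat's change in this fraction.

5. Both groups experienced anesthesia, handling and repeated testing. Compare their changes, for example with Mann-Whitney tests, and report each outcome with a confidence interval. Confirm that the shams stayed stable, and examine the right paws too.

The student can go ahead with her shams as the uninjured baseline. Her comparison measures the effect of the whole operation, including both the exposure and the ligature.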